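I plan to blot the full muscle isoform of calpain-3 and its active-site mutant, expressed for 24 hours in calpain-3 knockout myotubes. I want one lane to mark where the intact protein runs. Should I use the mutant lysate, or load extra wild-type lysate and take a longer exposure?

Native calpain-3 might ordinarily confuse the bands, but your knockout cells have none.

You are relying on a disabled enzyme to stay whole, which works only if it was its own main destroyer. That can fail when the isoform or host changes, because the mutation leaves the cleavage sites available to other enzymes. In melanoma cells, an 84 kDa splice variant and its mutant both give full-length protein and similar fragments, probably for this reason, though essentially only the wild type is harmful.

You, however, have the muscle isoform in muscle cells, where self-cleavage is known to dominate. Removing it should leave the protein largely intact. Use the mutant lysate at your normal loading, run it beside the wild type, and take its strong band near 94 kDa as your marker.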